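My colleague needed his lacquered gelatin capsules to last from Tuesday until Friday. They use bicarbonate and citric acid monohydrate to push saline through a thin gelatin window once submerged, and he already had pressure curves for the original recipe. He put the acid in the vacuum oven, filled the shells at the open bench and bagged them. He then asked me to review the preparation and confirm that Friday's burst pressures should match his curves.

Drying the ingredients is almost everyone's first move, but here it can sacrifice more than half the pressure. The acid's water helps generate gas quickly, and the submerged window appears to weaken while it waits. Bench air also leaves the powder liable to deteriorate. I recommend remaking the batch with undried monohydrate, filling and sealing it into foil at 15–19% relative humidity. Expect later bursts of similar strength. Should dried acid prove essential, shield the window with enteric polymer while pressure builds in acidic fluid. Evidence is sparse, so check stored capsules against fresh ones.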